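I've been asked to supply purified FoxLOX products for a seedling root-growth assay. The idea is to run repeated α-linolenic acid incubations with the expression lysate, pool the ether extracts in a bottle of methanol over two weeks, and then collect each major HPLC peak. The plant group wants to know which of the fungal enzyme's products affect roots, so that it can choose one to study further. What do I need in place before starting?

Their choice will only make sense if my fractions represent the incubation. This reaction's extracts contain two 9-methoxy-16-hydroxy trienes, in equal shares, after methanol handling. If I simply collect the big peaks, the group could spend months on something made in my bottle. The suspected route is methanol attacking a 15,16-epoxide, but I can choose a solvent without settling that.

Before pooling anything, I'll divide the first fresh extract into three. I'll inject one portion for LC/MS at once, with a workup and eluent that contain no methanol. That gives me the starting composition. I'll dissolve the second in methanol and the third in dry acetonitrile, keep them equally cold, and run each after minutes and after several days. I'm looking for a matched pair at m/z 323, the calculated negative ion of the free acids. Whether it takes long storage is unsettled, so I need both times.

To identify the peaks, I'll reduce and methylate some of the methanol portion and separate it on silica. The first 20 minutes use 0.7% isopropanol in hexane at 210 nm, and the next 20 use 5% at 270 nm. I expect the methoxy pair, then the 15,16-diol, then the 9,16-diols. I'll confirm them by GC/MS as trimethylsilyl ethers, with and without hydrogenation, and tell the group that any methoxy compounds are probable solvent artifacts.

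If the pair is confined to methanol, the pooling bottle goes. If it is already there after minutes, methanol comes out of my workup as well. I could try dry acetonitrile at −80°C for unavoidable delays, but I'd have to check that the profile holds. My default in that case will be to purify each batch promptly without methanol and send those fractions for the root assay.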